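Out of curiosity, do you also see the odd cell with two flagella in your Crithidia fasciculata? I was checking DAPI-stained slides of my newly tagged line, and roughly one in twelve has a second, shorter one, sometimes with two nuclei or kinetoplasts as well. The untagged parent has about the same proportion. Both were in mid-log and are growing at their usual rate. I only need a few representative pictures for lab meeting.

Those sound like ordinary dividing cells, and one in twelve is unremarkable for mid-log Crithidia. A cell grows a new, initially shorter flagellum and segregates its nucleus and kinetoplast before splitting, so a growing culture always contains some with two flagella and either single or duplicated DNA structures. With the same proportion in the parent and normal growth, there's no sign that your tag has disturbed anything.

For lab meeting, your existing slides should do. Take one typical field of each line at the same settings, using a 63x or 100x oil objective, and show phase or DIC beside DAPI and the tag channel, if you have one. Set the DAPI exposure so the bright kinetoplast isn't saturated, and add a 5 µm scale bar. Choose mostly cells with one flagellum for the close-ups, and include one with two, labelled as dividing.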